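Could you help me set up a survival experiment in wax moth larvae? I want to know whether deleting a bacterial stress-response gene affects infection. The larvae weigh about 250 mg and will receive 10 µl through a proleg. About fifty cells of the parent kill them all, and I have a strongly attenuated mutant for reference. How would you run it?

Fifty cells already produce all the mortality there can be. Close to an upper limit, a large change in cause makes little change in effect. People who chemically modify ion channels find that, with plentiful reagent, a tenfold drop in its active form may only halve the rate, probably because the reaction is waiting on a slow movement of the protein.

Your bacteria may be in similar excess, so that a partly disabled strain kills on schedule and its gene seems irrelevant. In flies, a mutant can look normal at 30 cells and attenuated at 10. In wax moths this is only a suspicion, which a second dose will test.

Don't accept a negative result from fully lethal doses alone, even if your reference mutant stands out, because severe defects can show where mild ones are hidden. Take the parent down in threefold steps to about 90–95% mortality. Compare strains at that dose and three times it, with over 50 larvae per group and plate counts to confirm matching inocula. Watch well past the usual killing window, and report both time to death and final survival at each dose.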